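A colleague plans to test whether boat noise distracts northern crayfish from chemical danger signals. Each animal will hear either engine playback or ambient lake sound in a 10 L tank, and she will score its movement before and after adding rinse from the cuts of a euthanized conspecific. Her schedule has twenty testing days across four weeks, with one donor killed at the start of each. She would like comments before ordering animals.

The change I would suggest concerns the twenty donors, since one pool from as few as three could cover the schedule. Daily killing rests on the idea that alarm cue cannot survive freezing. Yet this species' cut-site rinse still slows conspecifics after roughly a month at −20°C, even when then diluted to one donor per 10 L.

She should pool rinse from at least three donors of both sexes, at 100 mL per donor, then filter it and immediately freeze daily portions. Each thawed portion is diluted tenfold to a hundredfold and used within 3.5 hours, at 20 mL per tank.

Not every lab gets the same outcome with frozen cue, and a weak stimulus would leave little response for noise to disrupt. She should therefore first compare month-old rinse at her chosen dilution with equally diluted fresh rinse and water, without engine playback. If the thawed rinse is weaker, she should dilute it less or keep to fresh. If it equals fresh and reduces movement more than water, she should run the playback experiment on frozen portions.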